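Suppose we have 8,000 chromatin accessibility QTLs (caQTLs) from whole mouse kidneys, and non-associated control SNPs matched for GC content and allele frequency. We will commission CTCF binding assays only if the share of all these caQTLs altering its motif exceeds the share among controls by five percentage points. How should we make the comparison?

Base composition could distort counts for a GC-rich motif, but the controls are already matched for it. A subtler issue is that one figure will cover many cell types, and an effect in a small compartment shrinks against a large background. Labelled acetate probably escapes detection in trypanosome fatty acids this way, swamped by unlabelled fat. Motif discovery in mixed tissue likewise misses cell-type-specific factors, which is why it calls for comparing caQTLs and controls within each cell type's open regions.

Such factors may well be hidden in these kidneys. Our decision, though, is defined by a share of the entire list: an excess of 400 among 8,000. Forty variants concentrated in one rare cell type contribute forty to the count, however striking their local enrichment.

Use the ordinary pooled comparison. Score both alleles of every SNP, apply one disruption cutoff, and subtract the control proportion from the caQTL proportion. Judge that difference, with its confidence interval, against five points.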